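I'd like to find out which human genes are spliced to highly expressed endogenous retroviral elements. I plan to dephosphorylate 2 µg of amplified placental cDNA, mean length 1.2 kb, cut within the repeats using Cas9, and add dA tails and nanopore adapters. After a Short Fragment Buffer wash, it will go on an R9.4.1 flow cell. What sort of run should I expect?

Most of your sample stays in the tube and is merely assumed to be unreactive. Suppression is seldom total, and the remainder can be costly when it ties up something scarce. A plasmid for importing benzoate and attaching it to coenzyme A can be unclonable even uninduced, probably because leaky expression traps the bacterium's small stock of that cofactor.

Your scarce resource is pores. Some 5 pmol of background ends will keep their 3′ hydroxyls, which apparently join one adapter strand and bring along adapters that deliver no insert. The wash won't prevent this. Expect more than half the available pores to show adapter, with fewer than 10% sequencing. Less common splice partners could then look absent for lack of reads.

Amplified cDNA needs its 3′ ends blocked as well as its phosphates removed. Begin with two hours at 37 °C in 50 µL of transferase buffer containing 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂. Heat to 75 °C for 20 minutes, bead-purify, then dephosphorylate and cut. Before tailing, digest Cas9 with thermolabile protease and inactivate that too, since Cas9 otherwise shields one side of each cut. You can then expect very few pores showing adapter, and roughly a fourfold gain from the digestion alone.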